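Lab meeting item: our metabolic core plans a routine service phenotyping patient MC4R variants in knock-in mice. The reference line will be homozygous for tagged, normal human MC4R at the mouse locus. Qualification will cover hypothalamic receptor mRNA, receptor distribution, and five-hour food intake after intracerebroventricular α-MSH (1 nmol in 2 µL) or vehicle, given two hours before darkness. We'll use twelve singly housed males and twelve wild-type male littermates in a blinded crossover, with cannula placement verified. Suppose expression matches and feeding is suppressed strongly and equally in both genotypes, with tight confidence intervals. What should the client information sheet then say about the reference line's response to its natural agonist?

I'm tempted to write that the line responds normally to α-MSH, so I need to see how much of that the result would support. Missed injections and observer bias are covered by cannula verification and blinding. The vehicle crossover controls for handling and individual appetite, and tight intervals mean the agreement isn't just low power. Matching mRNA and distribution argue against a badly expressed allele. I can accept that the tagged human receptor supports feeding suppression in these males.

But where does this dose sit on the response curve? One nanomole in 2 µL is 0.5 mM. Diluted into roughly 40 µL of mouse cerebrospinal fluid, that is about 25 µM, for a receptor that responds in the nanomolar range. Degradation, clearance and limited tissue penetration will lower the concentration at the neurons considerably, so I can't prove saturation. Still, strong suppression after such a bolus could easily be at the plateau, where two lines differing severalfold in sensitivity would eat the same amount. Tight intervals would only show that their plateaus agree.

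Is a sensitivity difference plausible? I have changed the receptor's species and added a tag, either of which could alter surface delivery, binding or coupling without changing mRNA or anatomical distribution. That would matter to clients, because a mild patient variant on an already less sensitive background could give a misleading impression of severity. Claiming equal sensitivity would take a dose-response comparison that includes submaximal doses, and this qualification has only one dose.

So I'll limit the sheet to this: "In males, intracerebroventricular α-MSH at 1 nmol suppressed five-hour food intake to the same extent as in wild-type littermates. This dose may be near-maximal, and sensitivity to lower doses or endogenous agonist has not been established. Variants should be compared directly with the tagged human reference line." Calling the response simply normal would risk concealing a real shift in potency.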